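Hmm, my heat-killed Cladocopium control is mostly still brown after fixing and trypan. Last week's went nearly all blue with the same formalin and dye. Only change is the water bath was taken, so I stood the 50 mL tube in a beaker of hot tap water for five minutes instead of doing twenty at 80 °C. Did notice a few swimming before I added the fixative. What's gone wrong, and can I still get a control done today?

The cells didn't get hot enough to die, as the swimmers show. Hot tap water is usually only 45 to 60 °C, and a 50 mL tube warms slowly while cooling the beaker. Your dye and formalin are probably fine, and you can redo the control in about an hour.

1. Take fresh, unfixed culture, since reheating the fixed tube would release formaldehyde and wouldn't give an equivalent control. Put about 1 mL in each of two screw-cap microtubes, which will heat quickly.
2. Heat them at 80 °C for 20 minutes in a heat block or a beaker on a hotplate. Check with a thermometer in a matching tube of water, and start timing when it reaches temperature. Failing that, use a large beaker or vacuum flask of kettle water, topping up to hold it near 80 °C.
3. Cool the tubes and check a drop. Any swimming means they need more heating, although stillness alone doesn't prove death.
4. Fix and stain exactly as last week, with an unheated aliquot alongside. The heated cells should be nearly all blue and the unheated ones mostly brown.

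If properly heated cells still stay brown, try freshly prepared dye on the second tube. Any experimental samples stained today should still be usable once the new control works with the same reagents.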